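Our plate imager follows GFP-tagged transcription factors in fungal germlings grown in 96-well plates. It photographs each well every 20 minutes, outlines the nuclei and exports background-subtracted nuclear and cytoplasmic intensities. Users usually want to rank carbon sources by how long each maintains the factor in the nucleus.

**Before ranking conditions**

1. Grow sister wells for harvesting, and freeze biomass at each time you will compare. GFP can outlast its degraded partner, and the imager counts both forms.
2. Extract cold with protease inhibitors, alongside a stable fusion, to help expose breakdown during handling.
3. Run an anti-GFP Western blot with about 20 µg per lane. Keep the membrane whole down past 27 kDa, where free GFP runs. Add untagged extract to identify background and a light load of GFP-only extract as a marker.
4. Divide the unsaturated full-length signal by the sum of all GFP-specific bands. If this stays high, intensity is a reasonable basis for ranking. If it drops, rank by the loading-normalized full-length band, using nuclear fractions for nuclear claims.
5. Never waive the blot because the cytoplasm is dark. Released GFP appears to stay in the nuclei of some fungi. The evidence is limited, so image your GFP-only strain to see how it distributes.

Without a blot, record "nuclear fluorescence persisted; intact factor undetermined and possibly reduced."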